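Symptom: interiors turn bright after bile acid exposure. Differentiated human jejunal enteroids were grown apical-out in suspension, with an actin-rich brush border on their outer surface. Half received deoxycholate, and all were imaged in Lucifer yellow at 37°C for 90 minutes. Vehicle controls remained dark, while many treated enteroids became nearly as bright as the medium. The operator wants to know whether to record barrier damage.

Apical efflux, probably through BCRP, can carry Lucifer yellow into whichever compartment the brush border faces. In differentiated basal-out enteroids, that brightens healthy lumens, so their barrier is tested by preloading, retention and EDTA release. Reports of this accumulation vary, so check it whenever you use that orientation.

Your enteroids are apical-out and pump toward the bath. Score exclusion as usual: divide interior intensity by adjacent bath intensity, and set the cutoff between vehicle and EDTA-opened controls. Record the enteroids that filled as leaky.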